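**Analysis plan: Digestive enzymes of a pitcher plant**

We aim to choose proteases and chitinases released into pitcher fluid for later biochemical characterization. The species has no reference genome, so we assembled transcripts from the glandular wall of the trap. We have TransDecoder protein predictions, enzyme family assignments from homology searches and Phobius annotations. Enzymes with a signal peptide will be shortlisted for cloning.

Before rejecting enzymes, we will revisit those with an N-terminal helix but no signal peptide. TransDecoder can begin translation too early, displacing a real signal peptide so that Phobius reads it as membrane-spanning. We will trim each such protein to the nearest methionine upstream of the helix and repeat Phobius. Those gaining a signal peptide will join the shortlist with a flag, while those lacking such a methionine will remain unresolved. Because this correction is little tested and can misclassify true anchors, we will check that homologs start near each new position.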